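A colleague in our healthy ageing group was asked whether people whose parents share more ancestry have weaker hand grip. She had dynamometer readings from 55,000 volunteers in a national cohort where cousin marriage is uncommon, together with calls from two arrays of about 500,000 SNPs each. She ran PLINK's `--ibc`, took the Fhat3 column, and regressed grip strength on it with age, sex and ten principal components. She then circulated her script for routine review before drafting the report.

**Review:** The covariates are appropriate, but the predictor is likely to understate any loss of strength. Fhat3, or F_UNI, measures homozygosity at common variants, while inbreeding depression seems to arise chiefly from rare ones. In such an outbred cohort, much of Fhat3's variation is chance, and noise in a predictor pulls its slope towards zero. Having 55,000 volunteers gives no protection.

Please replace it with F_ROH, the proportion of the genome in long runs of homozygosity. These segments are identical by descent, including their ungenotyped rare alleles. Your present slope should be about var(F_ROH)/var(Fhat3) of the new one, so a ratio of one third would mean missing about two thirds of the effect.

For the rerun, treat each array and ancestry separately. Start from autosomal calls, without imputation or linkage disequilibrium pruning. Discard SNPs with minor allele frequency below 5%, and SNPs or volunteers with more than 3% missing data. Then run:

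```
--homozyg --homozyg-window-snp 50 --homozyg-snp 50
--homozyg-kb 1500 --homozyg-gap 1000 --homozyg-density 50
--homozyg-window-missing 5 --homozyg-window-het 1
```

Divide each volunteer's kilobase total by 3,000,000 and refit with your existing covariates. The slope times 0.0625 gives the expected change for children of first cousins. Precision may remain modest, since the slope's standard error is approximately residual SD/(√N × SD(F_ROH)).

Other teams have reached differing conclusions about these estimators, so please test my advice. Compare the ratio of slopes with the variance ratio, then enter both predictors together. I expect F_ROH to absorb most of the association.

Next, fit three terms at once: the fraction in 1.5–5 Mb runs, the fraction in longer runs, and the `--het` coefficient minus F_ROH. The run slopes should resemble each other, with little from the last term. If only longer runs matter, consider social correlates of recent consanguinity.

Lastly, plot grip by F_ROH bin to assess linearity, and report models with and without education and religiosity, since education could itself be affected by inbreeding.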